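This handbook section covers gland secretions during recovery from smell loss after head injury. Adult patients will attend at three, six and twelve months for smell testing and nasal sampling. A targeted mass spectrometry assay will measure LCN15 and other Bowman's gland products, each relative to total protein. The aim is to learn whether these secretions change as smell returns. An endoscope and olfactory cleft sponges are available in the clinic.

1. Begin with head-down lavage as the candidate method. In young adults with intact smell, its LCN15-to-protein ratio is around ten times that of a cleft sponge, despite the sponge's accurate placement. That lead cannot be assumed after injury or for other gland products, so run a pilot.
2. Have a clinician clear three or four typical patients for the posture and nasal procedures, because skull or neck injuries can make these unsafe.
3. Position each patient face down, knees bent, forehead on the floor. Leave 1 mL of 37 °C saline in one nostril for 1 minute, and collect it on standing.
4. Next, place a 10-minute cleft sponge on the other side, so that each patient serves as their own comparison.
5. Freeze the fluids in liquid nitrogen and hold them at −80 °C. Assay each target within its calibration range and divide by total protein, which removes the unknown dilution.
6. Select whichever method is several-fold richer in most patients, or the easier one if neither is. Keep that method for every visit.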